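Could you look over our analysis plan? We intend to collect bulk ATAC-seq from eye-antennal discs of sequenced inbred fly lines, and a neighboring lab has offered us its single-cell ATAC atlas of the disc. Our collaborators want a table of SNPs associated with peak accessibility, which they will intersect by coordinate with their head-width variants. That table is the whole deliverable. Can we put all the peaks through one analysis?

What matters here is that your collaborators need only the positions of accessibility-associated SNPs, or caQTLs. Those calls come from genotypes and read counts, with no motif analysis involved.

The atlas would become useful if you went on to ask which transcription factor motifs the caQTLs disrupt. In the eye-antennal disc, comparing caQTLs with control SNPs inside each cell population's characteristic regions finds motifs that an all-peak comparison overlooks. However, that step takes the caQTL list as its input. Dividing it by region set would neither add a SNP to your table nor remove one.

Call a common set of peaks, guard against reference mapping bias, and count and normalize reads for each line. Test each peak against its nearby variants, accounting for batch and relatedness, and control the false discovery rate over the whole analysis. Then export the significant SNPs on the genome assembly your collaborators use. Go ahead with all peaks in one run, and send them that table.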